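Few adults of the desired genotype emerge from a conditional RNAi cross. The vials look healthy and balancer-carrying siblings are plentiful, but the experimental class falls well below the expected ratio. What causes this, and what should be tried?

The likeliest cause is leaky RNAi during development, which kills the flies that inherit both driver and hairpin. Less often, the driver or an insertion reduces viability by itself, or the hairpin hits an essential off-target gene.

To distinguish these, cross the driver stock to a neutral hairpin and the RNAi stock to wild type, alongside the original cross. Count at least 100 progeny each until eclosion finishes, since the missing class may just be late. Loss only with driver plus your hairpin indicates leak, while loss in a control implicates that stock, which should be outcrossed or replaced. Check for dead pupae, and use UAS-GFP to see where expression escapes, though it can miss weak leak.

For leak, tighten the off state. With Gal80ts, keep crosses at 18°C from egg laying, confirm that Gal80ts is still in the stock, and consider a second copy. With Gal80-DD, supply fresh 1 mM trimethoprim food to parents and larvae and rear at 18°C, since repression is only partial at 25°C, at least with nSyb-Gal4. Move adults to plain food at 25°C at eclosion. With GeneSwitch, exclude RU486 contamination and try a tighter driver, as cooling may not stop its leak. Omitting UAS-Dicer-2 can also help. Once numbers recover, check day-1 climbing and the knockdown's cellular phenotype, because flies can eclose already impaired.

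If that fails, use a narrower driver or a weaker, nonoverlapping hairpin, which also addresses off-target effects. Flip parents every two days to reduce larval competition, but avoid simply scaling up, because the survivors may have developmental damage or unusually weak knockdown.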